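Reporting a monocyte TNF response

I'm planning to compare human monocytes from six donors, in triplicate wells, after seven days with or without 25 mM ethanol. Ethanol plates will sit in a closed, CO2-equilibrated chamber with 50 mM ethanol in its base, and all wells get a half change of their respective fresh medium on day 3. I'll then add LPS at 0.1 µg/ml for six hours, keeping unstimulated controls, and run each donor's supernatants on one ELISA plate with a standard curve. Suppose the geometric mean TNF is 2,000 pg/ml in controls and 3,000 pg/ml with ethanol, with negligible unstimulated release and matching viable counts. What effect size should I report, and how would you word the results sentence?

The obvious reading is a geometric mean ratio of 1.5, or 50% more TNF with ethanol. For its confidence interval, average the triplicates, calculate each donor's log ratio of ethanol to control, and back-transform the mean and its t-based 95% limits, using n = 6.

Evaporation could undermine a week-long exposure, but the closed chamber, ethanol reservoir and medium renewal guard against that. Unequal cell numbers or background activation could mimic a stronger response, but viable counts match and unstimulated release is negligible. Differences between ELISA plates largely cancel because each donor's pair shares a plate.

The 1.5-fold effect holds, so fill in the interval and P value from your donor data and write: "Monocytes cultured for seven days with 25 mM ethanol released 1.5 times as much TNF as donor-matched controls after six hours with 0.1 µg/ml LPS (geometric means, 3,000 versus 2,000 pg/ml; 95% CI for the ratio, [lower–upper]; P = [value], paired t-test on log values; six donors), with matching viable counts and negligible unstimulated release."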